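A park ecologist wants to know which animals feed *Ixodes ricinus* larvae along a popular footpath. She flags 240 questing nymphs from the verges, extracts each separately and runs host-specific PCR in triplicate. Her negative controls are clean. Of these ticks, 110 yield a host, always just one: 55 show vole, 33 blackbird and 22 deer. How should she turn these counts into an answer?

Count the meals first. Each active stage feeds once, so a questing adult has fed twice, and even a lone detection could be larval DNA that survived two molts. Evidence for that carryover is mixed, so anyone studying adults should check it in ticks with known meals.

These ticks, however, are questing nymphs. They have fed only as larvae, so each detection identifies the last meal, as usual. Divide each count by 110: voles supplied 50% of detected larval meals, blackbirds 30% and deer 20%. No adjustment is needed.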